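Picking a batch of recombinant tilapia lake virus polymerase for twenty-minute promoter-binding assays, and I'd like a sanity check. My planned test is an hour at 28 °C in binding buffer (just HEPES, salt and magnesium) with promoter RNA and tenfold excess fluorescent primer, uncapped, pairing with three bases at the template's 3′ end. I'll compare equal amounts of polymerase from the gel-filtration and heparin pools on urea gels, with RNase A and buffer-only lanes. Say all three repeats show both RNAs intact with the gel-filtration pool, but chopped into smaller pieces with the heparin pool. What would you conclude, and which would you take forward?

A urea gel reports the lengths of the RNAs after an hour with each pool. What I want to know is whether the RNA will survive a twenty-minute binding assay. The test uses the binding buffer and the actual promoter for three times as long, so that inference is short. The longer one runs from fragments to a contaminating nuclease, since it assumes that the polymerase itself is not responsible.

Could the heparin pool simply be the more active enzyme? Polymerases related to influenza's can cut RNA to make primers, but cap snatching selects capped substrates, and this primer is uncapped. Cleavage of the promoter as well, by only one of two pools matched for polymerase, fits a stray nuclease much better. The three-base pairing might let the primer sit in the active site, but without nucleotides there can be no extension or abortive synthesis to produce short species that I might mistake for breakdown.

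I also wonder whether the intact RNA could reflect protection by bound polymerase, concealing a nuclease in the gel-filtration pool. That might shelter the promoter, but the primer is in tenfold excess and pairs very weakly, so much of it should be exposed. Its survival is good evidence of little nuclease activity. The buffer-only lane accounts for magnesium-promoted hydrolysis and dirty reagents, the RNase A lane shows that degradation is detectable, and three matching repeats make a contaminated tube an unlikely explanation.

Intact RNA does not prove that the polymerase binds well, but that is what the binding assays will measure. Nor does the gel identify the nuclease. Knowing its identity would not alter the choice, however, because a pool that destroys the ligand would compromise the measurement whichever protein was doing the cutting.

I would conclude that the heparin pool carries a ribonuclease activity, most likely a contaminant, that is undetectable in the gel-filtration pool under these conditions. Run the test as planned and, on that result, take the gel-filtration pool forward.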